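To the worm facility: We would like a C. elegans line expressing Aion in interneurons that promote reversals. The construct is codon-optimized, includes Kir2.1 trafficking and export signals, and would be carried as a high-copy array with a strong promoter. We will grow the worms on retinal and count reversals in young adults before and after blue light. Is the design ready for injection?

Your design raises both the amount of channel made and its delivery to the surface, yet relies on the cells working normally until illuminated. Pushed far enough, a control tool can become a perturbation in its own right, perhaps because it is never entirely off or because it strains the cell.

If that happens here, reversals will already be scarce in your first count. Light might reduce them further, and you would accept an underestimate as a successful experiment.

We can only suspect this in worms. In fly larval nociceptive interneurons, Aion with these signals can disturb unlit behavior at 20xUAS, while 5xUAS is enough to silence and is the recommended start. It isn't a rule for all opsins, as KCR1 with the same signals is best begun in its validated 20xUAS lines.

We suggest injecting a lower concentration of the opsin plasmid as well. For each line, compare unlit, retinal-fed worms with siblings lacking the array and with marker-only controls. If they differ, check for stray light, including the microscope lamp, because slow channels accumulate exposure over minutes. Then apply 595 nm closing light and recount. If reversals remain low, move to a weaker line and confirm that it still inhibits.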